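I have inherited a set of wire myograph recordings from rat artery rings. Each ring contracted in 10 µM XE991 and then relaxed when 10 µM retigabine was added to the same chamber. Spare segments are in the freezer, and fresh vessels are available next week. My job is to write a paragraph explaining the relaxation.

Most people would start by hunting for a relaxing mechanism outside Kv7, since the blocker was already there. But tension cannot tell me how much current was blocked, and losing only some could contract a ring. At this dose, Kv7.5-containing channels may keep about half their current, so a doubling by retigabine would restore it and anything more would overshoot. Kv7.4 would stay largely inhibited.

I will therefore profile the spare segments by quantitative PCR and use staining to locate the subunits in the muscle. Then I will clamp freshly isolated myocytes in vehicle (Iv), XE991 (Ix), and both compounds (Ir), alongside a Kv7.4 control. If (Ir − Ix)/(Iv − Ix) approaches or passes one, restored current is a plausible cause.

In the rings, that explanation predicts repolarization on a microelectrode and less relaxation as block increases. Relaxation despite demonstrably near-total block would send me toward calcium channels.

Vessels differ in their subunits and published findings conflict, so my paragraph must wait for measurements from this artery.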